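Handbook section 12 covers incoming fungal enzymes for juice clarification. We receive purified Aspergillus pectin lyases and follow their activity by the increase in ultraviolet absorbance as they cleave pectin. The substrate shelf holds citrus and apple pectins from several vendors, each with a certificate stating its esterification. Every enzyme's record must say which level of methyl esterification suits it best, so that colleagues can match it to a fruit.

Most people would first graph one rate per bottle against the certificate value. However, bottles also differ in chain length, which can predict activity more strongly than esterification, and a ranking at one concentration may fail at another.

1. Stock roughly fifteen pectins, including polygalacturonic acid and products that share an esterification level, so that size can vary independently. Omit rhamnogalacturonans because their backbone differs.

2. Determine apparent number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards. Flag broad or low-mass peaks, because one degraded product can create a false preference.

3. Assay galacturonic acid (GalA) by colorimetry, and saponify to measure methanol and acetate. Express these per 100 moles of GalA as methylation (DM) and acetylation (DA), because certificates can be wrong.

4. Read initial rates at 232–235 nm with 0.5 mg/mL substrate. The default is pH 8 with 1 mM calcium, but fungal pectin lyases usually need a more acidic buffer. Keep conditions identical so that rates are comparable.

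5. Scale predictors as z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. This weighs size against methylation and permits an intermediate optimum. In smaller panels, remove DA first if it is under about 4%. With only a handful of bottles, compare size-matched ones instead, since replicate wells add no substrates.

6. Confirm that DM and Mn are not closely correlated, and repeat the fit omitting each product. The size association is not universal or proven causal, so assess it for every enzyme.

7. Fit v = Vmax·S/(Km + S) across 0.01–2 mg/mL for three pectins of similarly high Mn near 0, 55 and 80% DM, wherever activity is detectable. Compare Km and Vmax/Km, because methylation often acts mainly on Km. Unsaturated curves support only Vmax/Km, and downturns may reflect calcium thickening.

8. File a plot of activity against measured DM, showing Mn and concentration. Record a preference only when the size-adjusted result and kinetics agree.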